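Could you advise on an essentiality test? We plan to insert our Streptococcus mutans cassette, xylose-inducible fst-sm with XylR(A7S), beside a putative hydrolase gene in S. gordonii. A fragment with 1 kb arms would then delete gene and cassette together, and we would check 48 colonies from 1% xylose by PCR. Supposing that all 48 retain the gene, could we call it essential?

Your argument rests on an absence, after a selection whose strength you know only from another species. A lethal switch has to be harmless when off and effective when on, and a version that strikes this balance in one host can miss it in a relative. Unchanged cells then swamp the rare edited ones.

Your 48 colonies would probably be just such cells. With one replacement per thousand, you would miss a perfectly viable deletion more than nine times in ten, so you couldn't call the gene essential.

Although XylR(A7S) and XylR(A7T) select equally well in S. mutans, in S. gordonii A7S does essentially nothing, while A7T cuts counts about a thousandfold. Differing repressor stringency is suspected, but unproven. Sequence the repressor, promoter, ribosome binding site and toxin gene, and put both variants beside your gene. Plate dilutions of several clones with and without 1% xylose, expecting A7T to do better but allowing that both may fail at this site. Attempt the deletion only with a clone that grows normally uninduced and gives at least 1,000 times fewer colonies on xylose.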